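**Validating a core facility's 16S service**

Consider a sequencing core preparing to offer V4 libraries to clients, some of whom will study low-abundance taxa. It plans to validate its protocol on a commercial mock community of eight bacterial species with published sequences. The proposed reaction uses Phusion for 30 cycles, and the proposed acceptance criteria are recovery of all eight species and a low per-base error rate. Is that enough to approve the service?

Measure chimera formation on the mock, and let it guide the choice of polymerase. The proposed criteria could pass a library in which about one read in twelve is chimeric. Under these conditions Phusion and Q5 can reach that level, while AccuPrime, with twice their base errors, stays near one in a hundred. Individually tuned reactions will not necessarily show the same gap, so the core needs its own figures.

Prepare libraries with Phusion, AccuPrime and KAPA HiFi at the proposed cycle number and at five fewer, and include them in an ordinary run. Use mothur's seq.error to compare reads with all chimeras that the reference sequences could form. Relying on UCHIME alone can understate the total by as much as half, so also tally what the routine caller misses. Record yield and denoised error rate, since a higher-fidelity enzyme can remain two to three times more accurate after denoising.

Approve a replacement if it offers distinctly fewer chimeras, similar yield and acceptable errors, and otherwise keep Phusion. Specify the fewest cycles that provide sufficient product, and hold the protocol constant within each client's study.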